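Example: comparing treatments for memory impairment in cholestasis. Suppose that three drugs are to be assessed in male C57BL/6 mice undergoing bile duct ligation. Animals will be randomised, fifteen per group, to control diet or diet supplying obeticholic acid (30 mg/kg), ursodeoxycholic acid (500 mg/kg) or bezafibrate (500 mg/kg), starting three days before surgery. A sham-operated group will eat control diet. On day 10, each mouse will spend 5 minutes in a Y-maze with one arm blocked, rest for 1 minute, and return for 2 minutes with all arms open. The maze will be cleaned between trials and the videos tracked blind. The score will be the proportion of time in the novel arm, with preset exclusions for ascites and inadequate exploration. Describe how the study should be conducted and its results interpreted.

Ligated mice are unwell and move less, so could lethargy pass for forgetting? It would have to keep them from sampling the arms. The score is a proportion, which largely allows for slower movement, and mice with ascites or inadequate exploration are excluded by preset rules. The test is therefore a reasonable measure of short-term spatial recognition memory.

Counterbalance the blocked arm, keep room cues fixed, and mix groups across the testing order. Record weight and food intake to confirm dosing, apply exclusions blind, and report deaths, exclusions and distance travelled by group. Sham mice should spend clearly more than the chance level of about one-third of their arm time in the novel arm. First establish that untreated ligated mice score below shams, then compare each drug with the untreated ligated group using Dunnett's test. Ranking the drugs requires direct comparisons between them.

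Run the study as designed. A drug that raises novel-arm preference towards the sham level can be said to protect short-term spatial memory when started before ligation.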